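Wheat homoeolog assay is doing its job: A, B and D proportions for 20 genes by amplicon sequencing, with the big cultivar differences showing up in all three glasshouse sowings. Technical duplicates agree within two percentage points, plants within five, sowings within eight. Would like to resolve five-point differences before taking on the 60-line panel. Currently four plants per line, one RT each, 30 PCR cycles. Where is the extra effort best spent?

Put the effort into more independent sowings, with fewer plants in each. Sowings are your largest source of variation, and extra RTs or fewer PCR cycles would gain little when duplicates already agree within two points.

First, fit your existing data gene by gene with line, sowing and line-by-sowing terms. A sowing shift shared by all lines cancels when you compare within sowings, so you may be closer than you think. Take the standard deviation of a line's sowing means after removing that shared shift. For 80% power to detect five points at p = 0.05, you need roughly:

- Three sowings if it is two points.
- Six sowings if it is three points.
- Ten sowings if it is four points.

My default would be six sowings of two plants per line, with all 60 lines freshly randomised in each, allowing for two-plant means being a little noisier than your current ones. Pooling equal tissue from each pair keeps this to 360 extractions. Sample the same leaf at the same developmental stage, in random order within a fixed hour of the day.

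If space is tight, screen the panel in three sowings and retest the promising lines in fresh ones, which also weeds out false positives from so many comparisons. If you would need ten, try a growth cabinet first.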